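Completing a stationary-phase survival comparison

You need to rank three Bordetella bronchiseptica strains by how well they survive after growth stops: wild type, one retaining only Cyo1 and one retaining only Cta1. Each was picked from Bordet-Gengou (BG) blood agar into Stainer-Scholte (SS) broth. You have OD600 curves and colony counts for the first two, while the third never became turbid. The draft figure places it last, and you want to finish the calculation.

Withhold that ranking. The Cta1-only culture never grew to stationary phase, so its survival there has not been measured. This strain fails in SS broth when it comes directly from BG, but grows about normally after passage on solid SS. The reason is unknown. Repeat the experiment as follows.

1. Make SS plates with about 1.5% agar and the supplement used in your broth.
2. Revive the stocks on BG at 37°C and check hemolysis. Allow 72 hours for the Cta1-only strain, starting wild type a day later.
3. Restreak all three strains once on the SS plates. This is the essential correction, and applying it throughout keeps their histories comparable. Inspect daily at 37°C, budgeting two to three days.
4. Raise at least three starters per strain, each from one SS colony, with shaking at 37°C.
5. Dilute to an OD600 of 0.1, roughly 3.5 × 10^8 CFU/mL. In air, growth should level off at around 12 to 18 hours.
6. Record OD600 and viable counts well past 30 hours, when cells begin dying with little change in turbidity. Count on SS agar, or give BG plates 72 hours.
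7. Calculate each flask's surviving fraction as CFU/mL at a common late time divided by CFU/mL in early stationary phase.

Expect the Cta1-only strain to lose viability more slowly than wild type, and the Cyo1-only strain more quickly. The strain placed last in the draft may therefore belong first.

The transfer problem rests on a qualitative observation in a single background. Verify it by inoculating broth equally from each agar, with wild type alongside. Growth from SS agar alone indicates culture history, whereas failure from both suggests a true defect in that broth. Sequence the recovered culture against its parent to check that you are not ranking a suppressor.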